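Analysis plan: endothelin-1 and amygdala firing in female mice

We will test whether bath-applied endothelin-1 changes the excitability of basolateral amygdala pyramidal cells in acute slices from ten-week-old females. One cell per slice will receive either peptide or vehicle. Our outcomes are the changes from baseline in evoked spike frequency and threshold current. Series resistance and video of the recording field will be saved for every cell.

The primary comparison will use the highest concentration that leaves vessel diameter unchanged and series resistance within 15% of baseline over 30 minutes. We anticipate about 200 pM, but will confirm this on pilot videos because prior evidence is limited. A partial decrease in firing is expected and will not prompt escalation.

We will not select the dose by maximal response, since concentrations of 1 nM or higher constrict slice vessels, disrupt recordings and abolish spiking. Silencing at such doses will be classed as possible vascular artifact and retested at 200 pM or less.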